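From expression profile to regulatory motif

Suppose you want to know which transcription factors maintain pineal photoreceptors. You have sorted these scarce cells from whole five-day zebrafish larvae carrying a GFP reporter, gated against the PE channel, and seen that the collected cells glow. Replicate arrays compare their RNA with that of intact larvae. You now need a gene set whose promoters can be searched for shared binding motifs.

Such profiles are produced by a sorter that recognizes light, whatever its source. Larval digestive cells may be collected through autofluorescence or faint reporter activity, and neither two-channel gating nor inspection guarantees their exclusion. Replication simply samples them again.

Their effect can be disproportionate. A transcript unique to one cell type has an apparent enrichment near (s·x + b)/(r·x + b). Here x is its level in that type, b is array background, and s and r are the type's contributions to sorted and reference RNA. If pancreas hypothetically supplied 6% and 0.3%, its plentiful enzyme messages would approach twentyfold. A true pineal transcript close to background would score far less. Enzymes can thus lead both markers and stress genes, and a motif search on the leaders may faithfully recover the regulators of the pancreas.

Build the gene set as follows.

1. Divide the gate's positive-event rate in nontransgenic siblings by that in transgenics. Narrow the gate if this autofluorescent share is appreciable.
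2. Examine the viscera for reporter signal, and assay a trial sort by qPCR for trypsin, elastase and chymotrypsinogen. Enrichment calls for removing the viscera or adding a second label.
3. Look up where each leading gene is expressed. Exclude blocks of another organ's products, and flag genes that rise and fall with them between replicates.
4. Find the known pineal-restricted genes and extend your search to their level, which may be well past the first hundred. Broadly expressed genes can be present without being enriched.
5. Test candidates throughout this interval, including plausible stress-like ones, by whole-mount in situ hybridization. Expect many to fail. Reamplifying sorted RNA cannot establish origin.
6. Search for motifs among genes with supported pineal expression.

With data already in hand, steps 3 and 4 matter most. The first two rest on reasoning rather than demonstrated benefit, and not every sort is affected, so let your own enzyme measurements guide you.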